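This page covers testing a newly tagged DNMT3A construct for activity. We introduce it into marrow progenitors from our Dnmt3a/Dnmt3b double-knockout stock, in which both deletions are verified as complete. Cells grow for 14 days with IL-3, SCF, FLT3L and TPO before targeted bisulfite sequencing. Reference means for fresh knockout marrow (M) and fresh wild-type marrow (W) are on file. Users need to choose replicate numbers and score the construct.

1. Check the genotype. Empty-vector cells regain methylation in cytokine culture when they have functional DNMT3A of their own. This stock has none, so expect no appreciable rise above M.
2. Run the ordinary power calculation for the fraction of W − M you need to detect. Culture should leave that gap open, so no extra replicates are needed.
3. Include the usual empty-vector and untagged DNMT3A arms, which show the baseline and the attainable response.
4. Report (sample − M)/(W − M), since the gain can be credited to the construct.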